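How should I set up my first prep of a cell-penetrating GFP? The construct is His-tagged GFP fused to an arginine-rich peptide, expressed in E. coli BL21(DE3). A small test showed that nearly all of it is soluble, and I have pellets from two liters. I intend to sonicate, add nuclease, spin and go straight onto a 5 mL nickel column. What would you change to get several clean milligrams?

**Best answer:** Add an overnight sarkosyl (N-lauroylsarcosine) treatment before the spin. Cationic fusions can be fully soluble yet run through nickel resin, possibly because the tag is masked. Nuclease and quick loading may leave that loss untouched.

1. Sonicate in 40 mM Tris pH 8.0 and 500 mM NaCl with EDTA-free protease inhibitors.
2. Add one volume of 2% sarkosyl in that buffer to nine volumes of unclarified lysate.
3. Mix gently for 15–18 hours at room temperature.
4. Spin at 15,000 × g for 45 minutes at 4°C, then filter through 0.45 and 0.22 µm membranes.
5. Load, wash with Tris and salt buffer, and run a gradient to the same buffer with 500 mM imidazole and 0.2% sarkosyl.
6. Dialyze into detergent-free buffer.

Capture and purity can improve greatly while GFP stays folded. The evidence covers few proteins and includes no comparison with nuclease, so keep one portion untreated and blot both flow-throughs and washes. Check the product for clipping, aggregation and brightness per mole.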